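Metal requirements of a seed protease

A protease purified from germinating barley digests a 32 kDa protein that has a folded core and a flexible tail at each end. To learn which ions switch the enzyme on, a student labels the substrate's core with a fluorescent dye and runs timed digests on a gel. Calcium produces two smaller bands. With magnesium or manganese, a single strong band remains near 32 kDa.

Move the dye to the very tip of the tail that the enzyme prefers to cut. Since that end is unknown here, prepare two substrates, each with one dye on a terminal cysteine, and compare them.

Position matters because a cofactor can change how deeply a protease cuts. A substrate trimmed from 32 to 30 kDa keeps its core label and may merge with the starting band. The calcium lanes show only that deep cuts are detectable. A terminal dye leaves with even a short peptide, so it can reveal whether the other ions cause trimming, which the present gel leaves open.

Remove all free dye and repeat the time courses. Use a Tris-Tricine gel, stop with the front still on it, and scan entire lanes before staining. An ion activates if any product, including the smallest, builds up beyond the no-ion and no-enzyme controls while full-length signal declines.

To compare activators, divide full-length fluorescence by its starting value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. Rank by initial rate, k(1 − P), and list fragment sizes separately.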